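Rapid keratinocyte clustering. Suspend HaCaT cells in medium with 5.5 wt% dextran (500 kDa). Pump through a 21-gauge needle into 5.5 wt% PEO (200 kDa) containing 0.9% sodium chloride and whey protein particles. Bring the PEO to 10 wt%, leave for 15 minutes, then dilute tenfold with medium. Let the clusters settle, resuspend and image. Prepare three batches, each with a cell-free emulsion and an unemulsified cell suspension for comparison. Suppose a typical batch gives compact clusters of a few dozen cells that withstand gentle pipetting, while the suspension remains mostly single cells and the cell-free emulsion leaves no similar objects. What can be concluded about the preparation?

The preparation rapidly produces cohesive keratinocyte clusters that persist after the emulsion is diluted away. Cells are confined in dextran droplets, which shrink as PEO rises and press them together. The mostly single-cell suspension argues against spontaneous clumping, and the cell-free control excludes polymer or whey aggregates as lookalikes.

Osmotic killing is unlikely during the concentration step. At 200 kDa, 10 wt% PEO is only about 0.5 mM. Even allowing for strongly nonideal behaviour, it adds roughly a few tens of milliosmoles to a near-isotonic background of about 300, which cells readily tolerate for 15 minutes. The method yields clusters of a few dozen cells, robust enough for gentle transfer.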